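After a gene editor goes into cultured cells with polyethylenimine, the edited fraction can start to slide. The edit itself is permanent and harmless. Probably the edited cells swallowed the most toxic reagent, and their neighbours simply multiply past them.

I also read about yeast editing plasmids with a duplicated GAL1 promoter. The fattest colonies are often unedited, probably because recombination has rid them of the machinery that slows the others. Both times, the less encumbered cells seem to inherit the dish.

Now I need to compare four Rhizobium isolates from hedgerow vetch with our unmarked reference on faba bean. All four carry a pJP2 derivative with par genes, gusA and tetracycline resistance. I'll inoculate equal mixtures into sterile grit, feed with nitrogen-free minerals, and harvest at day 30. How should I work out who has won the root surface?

I too have an addition that must last through unsupervised growth, giving cells without it time to build up. My plasmid is the encumbrance and the root is the dish. Unlike the edit, it can vanish from a lineage, and unlike the yeast deletion, its departure takes the marker too. Resistant counts could therefore make a winner look like a loser.

Neither parallel tells me which isolates are vulnerable. I just have to know that roughly a quarter of wild isolates tested lose these RK2 par plasmids easily. I'll give each about 20 generations without antibiotic, plate on plain agar, and patch 100 colonies onto tetracycline. I'll repeat that from singly inoculated roots at day 30, since broth may differ. For any unstable isolate, I'll fingerprint the mixture's sensitive colonies before calculating shares.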